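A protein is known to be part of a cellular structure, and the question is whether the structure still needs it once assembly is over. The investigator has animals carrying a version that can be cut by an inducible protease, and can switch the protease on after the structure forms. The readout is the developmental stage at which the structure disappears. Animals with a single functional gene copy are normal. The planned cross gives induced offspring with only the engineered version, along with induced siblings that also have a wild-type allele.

Start with how each animal builds the structure. A null/+ animal uses only subunits that will stay intact. An engineered/+ animal uses a mixture and loses part of it on induction. If an attachment needs several intact complexes, one loss could break it. That mechanism is unproven, but it shows why normal null/+ animals cannot vouch for induced heterozygotes.

Let T be the normal disassembly stage, D the advance caused by full removal, and h the fraction of that advance occurring in heterozygotes. The induced groups disassemble at T − D and T − hD, so their difference is only (1 − h)D. With cohesin, h can be around one half. Recovering D requires measuring T in animals where no target protein is destroyed, which leads to this design.

1. Make the engineered protein the sole source in the main experimental group.
2. Use siblings of identical target genotype without the driver or protease as negative controls. Keep that transgene heterozygous in the parent, or run a parallel cross.
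3. Treat induced engineered/+ animals as a partial-loss group with their own uninduced controls.
4. Express the protease in animals with only wild-type target to test toxicity.
5. Examine uninduced null/+ animals to test dosage.
6. Verify normal initial assembly, and confirm that the uninduced, toxicity and dosage controls agree.
7. Score a fixed endpoint in about 30 samples per genotype, and compare each induced group with its control by a Mann-Whitney test.
8. Repeat with a second cleavage position and with degradation. A heterozygous defect that recurs after degradation is unlikely to come from poisonous fragments.

Support comes from one transgenically expressed protein in one tissue, and other labs' results are mixed. Measure h yourself by dividing the heterozygous advance by D. Endogenous tagging may change it, and proteins that act singly or exchange quickly may be protected, but demonstrate this before relying on it.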